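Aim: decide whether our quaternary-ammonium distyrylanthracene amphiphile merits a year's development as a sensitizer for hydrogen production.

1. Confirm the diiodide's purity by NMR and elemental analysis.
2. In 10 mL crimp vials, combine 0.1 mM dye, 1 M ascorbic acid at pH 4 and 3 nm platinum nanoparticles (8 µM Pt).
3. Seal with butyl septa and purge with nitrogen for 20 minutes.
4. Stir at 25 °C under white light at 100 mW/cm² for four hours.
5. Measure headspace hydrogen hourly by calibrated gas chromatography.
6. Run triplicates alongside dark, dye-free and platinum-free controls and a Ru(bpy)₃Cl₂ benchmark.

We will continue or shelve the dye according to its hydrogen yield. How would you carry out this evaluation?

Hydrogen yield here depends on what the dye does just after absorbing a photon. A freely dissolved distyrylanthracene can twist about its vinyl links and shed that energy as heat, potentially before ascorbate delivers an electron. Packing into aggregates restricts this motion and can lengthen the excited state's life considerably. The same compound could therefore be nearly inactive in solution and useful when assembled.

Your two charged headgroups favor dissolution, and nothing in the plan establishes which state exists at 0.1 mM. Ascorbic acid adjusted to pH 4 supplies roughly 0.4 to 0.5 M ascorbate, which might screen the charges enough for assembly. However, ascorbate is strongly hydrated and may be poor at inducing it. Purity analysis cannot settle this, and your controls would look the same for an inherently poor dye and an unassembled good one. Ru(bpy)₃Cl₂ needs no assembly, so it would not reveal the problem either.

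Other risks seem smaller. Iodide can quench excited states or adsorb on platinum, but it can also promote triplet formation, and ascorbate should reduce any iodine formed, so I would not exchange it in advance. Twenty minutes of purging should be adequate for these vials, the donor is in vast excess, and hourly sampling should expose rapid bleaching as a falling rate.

What, then, would assemble the dye if ascorbate does not? If several hundred millimolar salt is insufficient, more charge screening is unlikely to be the answer, and another well-hydrated anion such as chloride offers little. Quaternary ammonium groups pair much more readily with large, charge-diffuse anions, which give up their water easily and can pack into the aggregate. Iodide is one of these. However, the diiodide supplies only 0.2 mM against a roughly two-thousandfold excess of ascorbate, so its original counterions are likely to be displaced. Supplying more iodide is the direct way to shift that competition toward assembly.

I would keep the assay with two additions. First, titrate sodium iodide into 0.1 mM dye in the actual ascorbate medium, extending to a few tens of millimolar, and choose a concentration where fluorescence has risen and leveled off and microscopy shows particles. Second, measure hydrogen with and without that iodide for both dye and benchmark, so that any effect on platinum is visible. The decision to continue or shelve should rest on the assembled dye, because a low yield from the original recipe could simply mean that it was dissolved.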